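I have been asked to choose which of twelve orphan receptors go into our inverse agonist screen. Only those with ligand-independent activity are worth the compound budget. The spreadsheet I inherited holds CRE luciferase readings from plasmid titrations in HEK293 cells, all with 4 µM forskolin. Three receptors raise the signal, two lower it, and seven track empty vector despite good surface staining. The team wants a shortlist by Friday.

Dropping those seven could discard active targets. The reporter shows Gs stimulation net of Gi inhibition, and a receptor engaging both can look silent throughout a titration because extra DNA strengthens both effects. I will mark them unresolved.

My priority is to shift that balance. After running a forskolin curve in our cells, I will retest with none, a submaximal dose and a high dose, initially 0, 5 and 50 µM. Fold response is receptor luminescence divided by vector luminescence for the same line, total DNA and treatment. Stimulation at the bottom and suppression at the top would suggest dual coupling.

Next I need each arm alone. At submaximal forskolin, pertussis toxin should uncover Gs by uncoupling Gi/o. Gαs/olf knockout cells should uncover Gi, provided they keep a usable forskolin response. Known constitutive receptors will verify both interventions, and G-protein dissociation BRET will check any hits.

I cannot say how common cancellation is, so all seven may stay flat. Any that prove active join the shortlist, to be screened under conditions where their activity shows.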